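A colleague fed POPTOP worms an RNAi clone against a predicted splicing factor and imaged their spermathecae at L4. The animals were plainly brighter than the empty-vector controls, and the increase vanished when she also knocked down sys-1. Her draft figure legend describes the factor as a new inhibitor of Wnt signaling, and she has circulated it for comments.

The legend should say only that knockdown raises POPTOP. In this tissue, the array can brighten with nuclear POP-1, so even removing the activator LIT-1 raises it two- to threefold. Dependence on SYS-1 does not resolve that ambiguity. She should image GFP::POP-1 in the spermatheca and count seam cells after mild maternal RNAi. If POP-1 accumulates in nuclei and counts drop below 16 per side, her factor may promote signaling. Because labs report differing behavior, she should also test a lit-1 mutant under her own conditions.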